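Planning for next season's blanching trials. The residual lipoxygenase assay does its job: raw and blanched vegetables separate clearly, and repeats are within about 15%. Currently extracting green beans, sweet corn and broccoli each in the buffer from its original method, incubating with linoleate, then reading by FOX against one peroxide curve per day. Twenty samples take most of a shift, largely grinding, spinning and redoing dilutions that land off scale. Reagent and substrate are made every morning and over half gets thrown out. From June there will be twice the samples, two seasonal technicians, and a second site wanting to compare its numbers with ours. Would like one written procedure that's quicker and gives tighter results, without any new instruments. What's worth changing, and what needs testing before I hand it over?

The biggest gains should come from one extraction buffer, fixed dilutions and batch working. I'd draft it this way:

1. Blend a generous, representative sample, then extract 5 g in 20 mL of cold 0.1 M Bis-Tris, pH 6.5, with 0.1% Triton X-100. Avoid phosphate, which binds the iron in FOX. Spin small portions together in a microfuge for five minutes.
2. Run two preset dilutions, tenfold apart, for each vegetable and treatment.
3. Freeze single-use linoleate aliquots, ideally under nitrogen. Store acidified xylenol orange and add fresh iron to only the day's volume.
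4. Fix incubation temperature and timings, and include extract and substrate blanks.
5. Make the daily curve in the reaction buffer, using the same peroxide at both sites, and add a frozen control extract. Report activity per gram and percent of the matched raw sample.

Before handover, test these:

1. Compare old and new buffers on three lots of each vegetable, raw and partly blanched. Give each buffer and pH its own curve, since both can change the FOX response and mimic an activity difference. Keep a separate buffer or assay pH, with its curve, wherever activity suffers.
2. Check linearity with time and dilution, and peroxide spike recovery of 80 to 120%, especially in broccoli, whose ascorbate interferes.
3. Compare stored reagents and control extract with fresh over a month.
4. Have both technicians and sites run the same blind samples, agreeing limits beforehand.

Include partly blanched samples in that exchange, because raw and fully blanched ones can hide disagreement near your cutoff.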